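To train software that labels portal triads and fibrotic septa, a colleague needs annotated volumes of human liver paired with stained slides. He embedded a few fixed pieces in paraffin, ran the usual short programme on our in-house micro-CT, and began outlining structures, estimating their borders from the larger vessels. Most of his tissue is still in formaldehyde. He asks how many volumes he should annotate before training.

Each grey value reflects local X-ray attenuation, which is similar for liver and wax. Borders estimated from such images would teach the software his guesses, so he needs visible anatomy before choosing a number.

He should begin with a thin, unstained paraffin core, a lengthy scan, drift correction and phase retrieval. Some laboratories resolve cells this way while others struggle, notably with liver, so he must check against that core's histology.

If borders stay faint, freeze-drying can expose triads and septa by surrounding tissue with air. The fixed, unstained pieces go through acetic acid, phosphate-buffered saline, ultrapure water and ethanol, followed by snap-freezing and lyophilisation in a dryer suited to ethanol. He should scan them dry, enclosed and immobile, then rehydrate and embed for H&E and immunostains. Registering those slides by their vessels, with deformation allowed, supplies the labels.

The anatomy is broadly conserved, but may shrink to about 30% by volume, or two-thirds by length, so wax and dried scans should not be pooled blindly. With evidence still slim, he should measure shrinkage and verify stains on adjacent conventional controls.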